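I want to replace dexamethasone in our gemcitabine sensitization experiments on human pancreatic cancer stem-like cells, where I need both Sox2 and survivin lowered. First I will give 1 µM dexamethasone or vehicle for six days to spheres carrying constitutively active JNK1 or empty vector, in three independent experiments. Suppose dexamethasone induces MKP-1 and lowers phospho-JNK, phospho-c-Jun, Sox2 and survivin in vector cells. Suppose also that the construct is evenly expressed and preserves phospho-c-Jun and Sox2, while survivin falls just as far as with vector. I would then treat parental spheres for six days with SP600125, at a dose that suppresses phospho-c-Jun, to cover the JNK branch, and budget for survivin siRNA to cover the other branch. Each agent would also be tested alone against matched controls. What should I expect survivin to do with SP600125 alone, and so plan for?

The rescue would be convincing as far as it goes. Even expression excludes a large untransduced population in which survivin could fall, and preserved phospho-c-Jun shows that MKP-1 has not simply overwhelmed the construct. Dexamethasone can therefore lower survivin while JNK1 signaling and Sox2 are maintained.

Does it follow that survivin will hold up when JNK is inhibited? In both dexamethasone arms, everything else the steroid does is still operating. If it can lower survivin both through JNK suppression and through another route, and either suffices to reach the same floor, restoring JNK1 would rescue nothing. I would see exactly the same result if JNK had no influence on survivin at all. The experiment cannot separate these cases, because no arm removes JNK activity without the steroid. The construct also need not replace the functions of JNK2, which SP600125 inhibits too.

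My expectation must therefore rest on what six days of inhibitor will do to these cells. JNK supports their Sox2, so they are likely to lose stem-like character and self-renewal. Survivin is a short-lived protein made mainly around G2 and mitosis, and it declines quickly when cells differentiate or stop cycling. SP600125 also inhibits other kinases, including mitotic ones, which adds ways to slow growth. An accumulation in G2 could hold survivin up, but over six days I think a decline is more likely.

If I assumed two cleanly separate branches, I could end up optimizing siRNA delivery into spheres, and adding transfection stress to every gemcitabine experiment, to remove a protein that was already low. I might also misread the inhibitor-only arm as a test of lowering Sox2 alone.

I expect survivin to fall with SP600125, though with only moderate confidence and less about how far. I will run that arm first, beside vehicle and dexamethasone, and measure both proteins in viable cells at day six. The siRNA money stays in reserve, to be spent only if survivin remains clearly above the level that dexamethasone achieves.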